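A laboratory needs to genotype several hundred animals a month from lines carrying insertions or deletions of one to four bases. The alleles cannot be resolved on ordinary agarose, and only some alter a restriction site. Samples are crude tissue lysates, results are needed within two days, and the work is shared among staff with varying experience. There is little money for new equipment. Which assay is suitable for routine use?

Allele-specific PCR read on ordinary agarose is the best fit. It needs no new equipment, works on crude lysates and gives same-day results that are easy to score.

Run two reactions per animal, one for the wild-type allele and one for the mutant, with each discriminating primer's 3' end spanning the indel. Include a control primer pair giving a different-sized product, so a failed reaction cannot be mistaken for an absent allele. Use hot-start Taq, since proofreading enzymes can remove the discriminating bases.

Start with 150 to 400 bp products, 0.2 to 0.4 µM primers, 1 µl of lysate in 15 to 20 µl, 30 to 35 cycles and a 2% gel. Taq can prime across small indels at the usual 1.5 mM MgCl₂, so choose the annealing temperature on a 55 to 68 °C gradient using known homozygotes. If the wrong allele still amplifies, add a deliberate mismatch two or three bases from the 3' end, or titrate MgCl₂ from 0.8 to 1.0 mM in magnesium-free buffer with 200 µM dNTPs. The magnesium window is narrow and results vary between labs, so check that it holds across your crude lysates.

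Validate each assay blind on about 20 sequenced animals, then include all three genotypes and a water control in every run. Pre-aliquoted mixes help keep results consistent between staff.

If a suitable qPCR machine is available, KASP removes the gels and is worth considering at this volume. Restriction digestion is a good fallback where a site changes, and a mismatched primer can often create one. Indels within single-base repeats may defeat these assays and are better sent for Sanger sequencing.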